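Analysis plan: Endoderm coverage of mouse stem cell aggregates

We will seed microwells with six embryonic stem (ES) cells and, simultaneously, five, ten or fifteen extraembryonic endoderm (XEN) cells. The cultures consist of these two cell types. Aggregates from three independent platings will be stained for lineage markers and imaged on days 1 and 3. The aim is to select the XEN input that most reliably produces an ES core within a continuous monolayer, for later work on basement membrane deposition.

We will score the fraction of aggregates with a complete monolayer and select the best dose. High XEN numbers become a concern when trophoblast stem cells also need to attach to ES, because the more adhesive XEN can cover that surface first. Results on this are mixed across labs, and anyone adding trophoblast should check it by titration. Our cultures contain no trophoblast, and enclosing ES alone is the goal. Early closure therefore carries no penalty, and we will use the highest dose if it performs best across the platings.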